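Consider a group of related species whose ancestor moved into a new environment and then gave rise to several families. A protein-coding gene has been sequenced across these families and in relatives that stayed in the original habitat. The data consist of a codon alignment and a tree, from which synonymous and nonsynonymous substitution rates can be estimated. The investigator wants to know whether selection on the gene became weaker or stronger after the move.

Estimate selection intensity separately for each family against one outside reference, leaving the other families unlabelled. The reason lies in how substitutions accumulate. After diverging, each family i experiences its own selection, so its dN/dS follows ω(i) = ω(reference)^K(i). A clade-wide RELAX fit forces every K(i) to be equal, and maximum likelihood favours the families supplying the most information. The shared K can therefore significantly exceed 1, indicating intensification, while one family's K(i) lies below 1, indicating relaxation. Hence, correct for multiple tests and report a common direction only when the separate estimates agree.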